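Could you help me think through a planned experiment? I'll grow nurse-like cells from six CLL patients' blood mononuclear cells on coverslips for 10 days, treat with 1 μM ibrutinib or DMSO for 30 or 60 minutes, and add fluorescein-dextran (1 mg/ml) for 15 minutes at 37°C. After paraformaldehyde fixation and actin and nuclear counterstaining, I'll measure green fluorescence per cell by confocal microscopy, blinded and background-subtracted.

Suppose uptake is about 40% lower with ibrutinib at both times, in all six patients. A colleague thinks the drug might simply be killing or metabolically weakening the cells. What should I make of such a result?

I'll picture one nurse-like cell, a large adherent macrophage that has spent ten days settling on its coverslip. Ibrutinib enters and binds BTK covalently within minutes, and at 1 μM it also inhibits some related kinases. Signalling to actin and membrane traffic can change almost at once. Dextran then arrives, and the cell takes it in by macropinocytosis and receptor-mediated endocytosis. It is fixed just 45 or 75 minutes after first meeting the drug.

Could it be dying by then? Toxicity would need to disable roughly 40% of the cells, or seriously drain their energy, within that short window. Ibrutinib at this concentration is not an acute metabolic poison, and even susceptible CLL cells take many hours to days to die. I'd also expect accumulating damage to worsen with time, whereas an equal reduction at both times fits rapid, complete kinase inhibition. Measuring per cell means that simple cell loss wouldn't lower the signal, and the counterstains would reveal widespread rounding or nuclear condensation. I think toxicity is unlikely.

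Next I wonder whether the green signal faithfully reports what went in. Fluorescein dims in acidic endosomes, but fixation and neutral buffer largely erase those pH differences. Dextran can leak during permeabilisation, so I'd use a lysine-fixable form. Still, both groups get the same processing, and I see no good reason for leakage to produce a drug-specific 40% loss in all six patients.

I would take the result as a real, rapid reduction in dextran uptake by nurse-like cells, most likely through altered signalling. A viability stain on a parallel coverslip could reassure your colleague, but I'd expect it to be normal. I'd describe the effect as reduced endocytic uptake, since soluble dextran doesn't test engulfment of particles, and I'd attribute it to ibrutinib without assuming that BTK is the only kinase involved.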